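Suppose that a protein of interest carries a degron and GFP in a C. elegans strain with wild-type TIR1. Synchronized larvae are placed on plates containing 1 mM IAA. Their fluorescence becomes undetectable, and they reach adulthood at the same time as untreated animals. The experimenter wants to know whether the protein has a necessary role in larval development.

**Does this result show that the protein is dispensable?**
It does not. A higher dose may reveal defects, and IAA and K-NAA can differ as sharply as arrest versus none. GFP loss does not predict which acts more strongly.

**Which plates are needed next?**
Raise the strain and its TIR1-only parent on four separate media: 4 mM IAA, its ethanol control, 4 mM K-NAA and unsupplemented agar.

**When is a negative justified?**
Development must be normal, with depletion confirmed, on both auxins. Reproducible arrest on either indicates a requirement, provided the controls are healthy.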